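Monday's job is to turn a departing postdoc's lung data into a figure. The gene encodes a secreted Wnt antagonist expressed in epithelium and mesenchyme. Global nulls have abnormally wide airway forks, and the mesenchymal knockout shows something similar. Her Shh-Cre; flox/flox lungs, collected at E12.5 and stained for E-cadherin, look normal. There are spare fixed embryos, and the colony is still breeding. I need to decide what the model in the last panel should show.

My instinct is to draw a single arrow from the mesenchyme. But a mesenchymal requirement doesn't exclude an epithelial one, and all I have against the epithelium is one unvalidated cross. Shh-Cre acts early, which tells me little about how fully it removes this allele. Leftover cells could secrete enough antagonist to hide an entire phenotype that a later driver would reveal.

So what do I need?

First, I need evidence of loss during branching. I can probe the spare embryos within the floxed exon, then quantify deletion in freshly sorted epithelium. A reporter cross would not answer this. For a deleted allele fraction p, null cells make up between max(0, 2p − 1) and p of the tissue, so even 90% deletion leaves 10–20% able to make protein.

Second, I need another driver. I will set up Sox9-Cre despite its later action, along with Cre-only controls. If deletion is partial, I will also consider putting the floxed allele over a null.

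Third, I need measurements suited to the defect. The global null points to fork angles, and I will add spacing normalized to parent branch length. I will score identified branches at E12.5, E13.5 and E14.5 and record the fraction of embryos affected. With the later driver, the primary branches could be spared, so the younger generations matter most.

Fourth, if the crosses disagree, I must compare efficiencies and domains. Sox9 is also expressed in airway cartilage precursors, so I would have to exclude deletion there as the cause. Other groups' experience is mixed, and I cannot assume either driver is better without checking it on our allele.

For now the epithelial arrow gets a question mark. The legend will say: "Shh-Cre; flox/flox lungs showed no detectable branching defect at E12.5. Deletion may be incomplete, leaving an epithelial requirement open." The word "dispensable" waits for proof of timely, near-complete loss, preferably with both drivers agreeing.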